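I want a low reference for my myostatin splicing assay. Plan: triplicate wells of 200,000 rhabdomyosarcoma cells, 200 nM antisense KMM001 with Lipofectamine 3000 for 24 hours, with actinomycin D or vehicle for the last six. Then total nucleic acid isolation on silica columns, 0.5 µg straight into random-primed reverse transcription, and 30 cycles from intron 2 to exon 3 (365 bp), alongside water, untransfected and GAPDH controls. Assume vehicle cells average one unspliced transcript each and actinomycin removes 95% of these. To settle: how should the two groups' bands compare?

Expect similar bands in both groups, so this will not give a low reference.

Total nucleic acid without DNase retains genomic DNA, which yields the same 365 bp intron 2–exon 3 product. Each cell contributes roughly two gene copies, or four template strands, against at most one cDNA strand from unspliced RNA. Actinomycin leaves those genes in place, so template falls from about 5 to 4.05 strands per cell. Thirty endpoint cycles will hardly resolve that. Untransfected cells will also give the band, and water and GAPDH controls won't identify its source.

Treat with DNase, confirm blank no-reverse-transcriptase reactions, then look for the roughly twentyfold drop, preferably by qPCR.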